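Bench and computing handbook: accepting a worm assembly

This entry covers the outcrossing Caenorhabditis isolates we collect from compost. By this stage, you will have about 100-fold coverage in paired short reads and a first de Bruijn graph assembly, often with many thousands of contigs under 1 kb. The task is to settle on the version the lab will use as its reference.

Most people would simply delete the short contigs. That masks the damage, because a shattered heterozygous assembly can be half again too long and still incomplete.

1. Estimate size, coverage, and heterozygosity from raw k-mers to get independent expectations.
2. Assemble at consecutive parameter values, since failures are abrupt and hard to predict.
3. Map reads back, remove duplicates, and compute depth and SNP density. Both drop where alleles were assembled separately, and both rise where paralogs collapsed.
4. Keep a contiguous version that meets all three expectations, because length alone can hide offsetting errors.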